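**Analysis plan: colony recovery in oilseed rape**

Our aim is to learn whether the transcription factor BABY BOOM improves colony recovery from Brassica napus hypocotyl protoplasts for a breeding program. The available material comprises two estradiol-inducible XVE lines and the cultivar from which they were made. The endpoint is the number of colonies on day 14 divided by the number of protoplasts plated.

The primary contrasts will be transgenic versus cultivar under identical treatment, including no inducer. Leaky BABY BOOM expression could itself improve recovery, and an estradiol-versus-solvent contrast would conceal that improvement.

Genotypes will be prepared simultaneously at matched density in standard medium. Besides an untreated well, each will receive 0, 0.1, 1 or 5 µM estradiol in 0.1% DMSO, either at plating or just before the first divisions, as timed by preliminary microscopy. Delayed induction may be more effective. These settings are borrowed from limited Arabidopsis evidence on another gene, so within-line comparisons will select our own dose and day.

Three independent isolations will serve as blocks, with image fields averaged per well. All genotype contrasts will be Holm-adjusted, and they will be reported whether or not genotype interacts with dose.

We will credit an uninduced advantage to the transgene only if RT-qPCR shows raised basal transcript and the second line supports the same relation between expression and recovery. If uninduced cultures match the cultivar on both measures, estradiol versus solvent will stand as a valid test.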